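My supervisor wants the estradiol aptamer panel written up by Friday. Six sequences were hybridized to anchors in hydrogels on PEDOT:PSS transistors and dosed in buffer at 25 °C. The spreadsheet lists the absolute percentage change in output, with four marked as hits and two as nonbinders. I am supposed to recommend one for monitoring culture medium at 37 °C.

I cannot call those two nonbinders. Neutral estradiol registers by reshaping the aptamer, so a prefolded strand binds invisibly. Warming could awaken those two and silence or reverse the hits, which baseline subtraction would not fix. Whether these sequences do so is unknown until I test them. I will restore the signs and titrate all six in medium at 21, 25, 30, 35 and 37 °C, fitting response against concentration c with S = Smax·c/(K + c). My recommendation, its direction and its calibration will come from the 37 °C curves.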